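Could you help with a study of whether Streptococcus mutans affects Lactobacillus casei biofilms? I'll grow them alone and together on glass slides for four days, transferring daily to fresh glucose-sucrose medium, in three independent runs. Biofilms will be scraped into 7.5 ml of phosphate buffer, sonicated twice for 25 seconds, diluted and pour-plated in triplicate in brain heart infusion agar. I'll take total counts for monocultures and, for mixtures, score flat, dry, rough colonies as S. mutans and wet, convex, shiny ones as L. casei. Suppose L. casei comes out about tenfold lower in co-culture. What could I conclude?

I notice that the two L. casei numbers are obtained differently. In monoculture every colony counts, whereas in the mixture a colony counts only if it looks wet, convex and shiny. Those are features of surface growth, but pour-plating buries most cells, and embedded colonies of both species grow as small, similar lens shapes.

How large could that error be? If only roughly a tenth of colonies reach the surface and show the expected appearance, L. casei would seem tenfold lower with no biological change. Assigning the buried ones by eye would be guesswork, and scaling up from a few surface colonies would be fragile. None of this cancels, because the monoculture count needs no identification.

I also wonder whether S. mutans glucan leaves mixed clumps. Two rounds of sonication should reduce that to a smaller concern, which microscopy can check.

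I could not conclude that S. mutans suppresses L. casei, because scoring alone could produce the whole drop. I would spread-plate both monocultures and mixtures on the same selective medium, such as MRS with vancomycin, after confirming that it recovers this L. casei strain and excludes S. mutans. A tenfold reduction that persisted there would support real suppression.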